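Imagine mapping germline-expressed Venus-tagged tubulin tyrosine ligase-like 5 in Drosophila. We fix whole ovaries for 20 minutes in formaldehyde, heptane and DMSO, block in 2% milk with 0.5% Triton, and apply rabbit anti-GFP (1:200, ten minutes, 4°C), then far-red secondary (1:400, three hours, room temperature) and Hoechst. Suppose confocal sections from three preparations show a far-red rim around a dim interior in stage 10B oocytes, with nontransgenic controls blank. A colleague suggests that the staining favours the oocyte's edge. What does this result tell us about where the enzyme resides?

We see far-red signal only where both antibodies have reached. A stage 10B oocyte is well over 100 µm across, packed with yolk, and surrounded by follicle cells and a forming vitelline membrane. Even with Triton, antibodies usually need many hours to penetrate it, and we gave the primary ten minutes in the cold. It will have bound mainly near the surface, and three hours of secondary cannot reveal protein that the primary never reached.

We would therefore expect a rim even from a uniformly distributed enzyme. Blank nontransgenic controls show that the signal depends on the tag, but say nothing about access, and three preparations would simply repeat the same bias.

We should image Venus directly in the same oocytes, since its fluorescence needs no antibody, comparing edge and centre at the same shallow depth. We can also stain overnight or use cut sections. Our colleague's objection stands: some tagged enzyme is present near the edge, but we cannot conclude that it is enriched at the cortex or scarce inside.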